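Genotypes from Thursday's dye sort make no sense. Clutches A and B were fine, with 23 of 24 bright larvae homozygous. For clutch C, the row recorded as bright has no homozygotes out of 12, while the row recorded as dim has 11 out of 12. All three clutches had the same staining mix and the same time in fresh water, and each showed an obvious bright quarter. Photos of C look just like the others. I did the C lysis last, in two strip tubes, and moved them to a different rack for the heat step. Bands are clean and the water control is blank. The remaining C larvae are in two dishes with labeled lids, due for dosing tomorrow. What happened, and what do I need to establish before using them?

You most likely swapped the two C strips when changing racks, since the sort looks good but reversed. However, swapped dish lids or mislabeling at sorting would give the same result, so you need to establish which dish holds the mutants now.

- Check both dishes under fluorescence today, restaining a sample if the signal has faded. If you restain, allow the same time in fresh water as on Thursday, since freshly stained mutants and siblings can look alike.
- Genotype about six fresh larvae per dish in prelabeled tubes. Rerunning the old lysates won't resolve it.

If the dish labeled bright contains bright homozygotes and the other doesn't, the strips were swapped and you can dose as planned. If the dishes are reversed, relabel them, on the bases too. If either is mixed, re-sort and confirm before dosing.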